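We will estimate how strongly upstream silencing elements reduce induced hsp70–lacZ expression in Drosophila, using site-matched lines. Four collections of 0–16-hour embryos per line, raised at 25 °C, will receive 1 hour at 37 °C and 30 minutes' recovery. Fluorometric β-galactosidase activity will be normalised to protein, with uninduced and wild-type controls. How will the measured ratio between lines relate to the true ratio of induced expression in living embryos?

Let's write each reading as induced enzyme plus pre-existing enzyme plus background, divided by protein. Both lines make the same enzyme, so folding, extraction and the short recovery should scale them alike, provided our assay stays linear.

Additive terms won't cancel by division. Endogenous activity and accumulated leaky β-galactosidase could distort the ratio, especially if silencing is strong. However, our uninduced controls let us subtract both for each line, and wild type checks whether heat changes the background.

Could we be measuring dying embryos? The youngest are heat-sensitive and barely inducible, but they make up only roughly 15% of the collection. Older embryos generally tolerate an hour at 37 °C, and we harvest just 30 minutes later. The young ones mainly add protein, diluting both lines equally. To shift the ratio appreciably, we would need markedly different age distributions or heat tolerance, which is unlikely with matched lines and collections.

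We should therefore expect the measured ratio to track the true ratio closely. We subtract each line's uninduced activity per unit protein from its induced activity, then divide silenced by control. This gives an expression-weighted average across responsive stages and tissues, becoming a bound only if the silenced signal approaches background.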